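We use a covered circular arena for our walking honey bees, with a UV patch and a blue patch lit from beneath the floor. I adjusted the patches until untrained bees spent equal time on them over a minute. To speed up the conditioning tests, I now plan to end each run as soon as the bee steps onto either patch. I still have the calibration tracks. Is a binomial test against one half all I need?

No. Extract the first patch visited from those tracks, because it may well be mostly blue. Patch time is roughly the chance of arriving multiplied by the length of stay. If UV holds bees longer, equalising time dims it until it receives fewer first visits. The size of that bias in your arena is unknown.

Show each patch alone and compare the fractions of visitors that step off again, since a difference warns of this conflict. Then recalibrate with your new stopping rule. Try several intensity ratios, fit the fraction reaching UV first against log ratio, and select the 0.5 point. Verify it on fresh bees, with the confidence interval inside a margin chosen beforehand.

Let some runs continue for the minute and plot occupancy of both patches each second. An early lead that reverses indicates cancelling biases. If arrival and time need different ratios, change the colours or compare trained bees with measured control choices. Give controls the same light exposure, which can itself reduce preference.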